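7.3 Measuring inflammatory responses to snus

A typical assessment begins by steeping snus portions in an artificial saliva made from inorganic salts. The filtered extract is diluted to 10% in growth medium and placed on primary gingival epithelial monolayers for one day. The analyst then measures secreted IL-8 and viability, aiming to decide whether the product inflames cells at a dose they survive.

Untreated wells cannot settle this question. Protein-free saliva alone, at 5–20%, can increase IL-8 dose-dependently by up to about 15-fold despite normal viability. Effects vary with recipe, cytokine and model, and three-dimensional tissues appear to lack a consistent IL-8 rise. Because evidence is sparse, choose recipe, percentage and model together from your own blanks. Titrate blank saliva from 1 to 20%, divide by medium alone, and keep the highest percentage within a preset tolerance. If none qualifies, change models or extract in medium. Then hold saliva constant and divide each extract response by its matched blank.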